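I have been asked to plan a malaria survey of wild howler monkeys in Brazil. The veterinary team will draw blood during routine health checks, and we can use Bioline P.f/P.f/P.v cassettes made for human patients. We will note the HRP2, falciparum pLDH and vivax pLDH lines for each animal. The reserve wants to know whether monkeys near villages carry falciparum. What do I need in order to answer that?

I need blood spots for PCR as well as cassettes. In people, this kit sometimes shows only its falciparum pLDH line when the parasite is really *P. malariae* or *P. ovale*. Howlers can carry *P. brasilianum*, which is nearly identical to malariae, so it might do the same. Even the human findings vary by laboratory, so I should try our lots on PCR-typed monkey blood, alongside falciparum and uninfected controls. Any animal with that line alone goes into my sheet as "malaria, species unresolved" until PCR names the parasite.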